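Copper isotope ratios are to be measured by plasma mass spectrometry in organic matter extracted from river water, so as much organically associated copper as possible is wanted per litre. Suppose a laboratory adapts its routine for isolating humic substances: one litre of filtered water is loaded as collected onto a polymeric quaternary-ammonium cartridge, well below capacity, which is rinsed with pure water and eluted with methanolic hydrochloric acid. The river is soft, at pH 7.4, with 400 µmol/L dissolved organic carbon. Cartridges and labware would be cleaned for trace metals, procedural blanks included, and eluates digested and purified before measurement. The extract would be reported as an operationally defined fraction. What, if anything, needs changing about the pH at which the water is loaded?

The reason to consider changing the pH is that many humic isolations acidify to about pH 2. That neutralises carboxyl groups so that the material sticks to a hydrophobic sorbent. Your cartridge works mainly by anion exchange, however, and its quaternary ammonium groups are permanently charged. At pH 7.4, humic carboxyl groups are already largely ionised, which favours both retention and copper binding. Acidifying would weaken both, and released copper ions would pass through.

Raising the pH would add some phenolic charge, but to molecules that are already strongly anionic. It would also shift copper away from its natural distribution among ligands, for little expected gain.

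Could you lose the copper during loading? Quaternary ammonium groups have no lone pair with which to pull it from its ligands. Your 400 µmol/L of carbon implies a few tens of micromoles of carboxyl groups per litre, so trace copper will not appreciably neutralise them. Soft water and loading well below capacity limit competition from other anions, and the pure-water rinse supplies essentially nothing to displace the complexes. The acidic eluent will dissociate them, but by then the copper is entering the fraction you collect.

Inorganic copper might also be retained, but its main carbonate complex at this pH is neutral, the anionic forms are minor in soft water, and organic binding should dominate. Neutral or cationic organic complexes may escape, and could differ isotopically, but your operational definition already allows for that. Contamination and matrix effects are addressed by your cleaning, blanks, digestion and purification.

Nothing about the loading pH needs changing. Load the filtered water as collected, at pH 7.4.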